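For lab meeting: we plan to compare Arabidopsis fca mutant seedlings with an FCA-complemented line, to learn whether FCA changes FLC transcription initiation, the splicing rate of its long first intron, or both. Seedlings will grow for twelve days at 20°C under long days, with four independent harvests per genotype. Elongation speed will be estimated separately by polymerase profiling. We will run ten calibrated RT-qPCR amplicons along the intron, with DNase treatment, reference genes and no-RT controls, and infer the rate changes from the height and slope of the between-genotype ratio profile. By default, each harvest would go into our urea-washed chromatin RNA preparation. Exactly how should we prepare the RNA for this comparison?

Let's start with what an amplicon counts. At steady state, its signal is the initiation rate multiplied by how long that sequence stays in our sample: the time for polymerase to reach the intron's end, plus the wait for splicing, plus any time the excised intron lingers. With elongation speed known, each genotype's calibrated slope gives us relative initiation, and the signal remaining at the 3′ end gives us the waiting time. We should therefore fit both profiles along with their ratio.

DNase and no-RT controls cover genomic DNA, and mature mRNA lacks our amplicons. Total RNA would include released introns, which favours chromatin. But does a urea wash leave only unspliced transcripts? It enriches for them, yet excised introns can remain in chromatin-associated spliceosomes. An intact lariat adds signal at all ten positions, exactly as a transcript awaiting splicing does. We could get four beautifully consistent harvests and report intron turnover as splicing. Even equal turnover in both genotypes would dilute a real splicing difference. We don't know the retained fraction, so we need a measurement that excludes it, and the unspliced intron 1–exon 2 junction provides one.

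What else is in that pellet? Antisense COOLAIR transcription crosses this region, and FCA promotes its proximal termination. The mutant should therefore have more antisense RNA running through intron 1. It may be a minority of the signal, but random priming would count it, and the error would track genotype while passing all our controls.

So we keep the urea-washed chromatin, prepared cold from flash-frozen seedlings, then extracted and DNase-treated, with two changes. We reverse-transcribe with sense-specific FLC primers, alongside reference-gene primers, at high temperature with actinomycin D. We also add a calibrated amplicon across the intron 1–exon 2 junction and use that to estimate the wait for splicing, treating any excess signal just inside the intron as likely excised material. With the default preparation and internal amplicons alone, we would run a real risk of misreading other RNA as a change in splicing.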